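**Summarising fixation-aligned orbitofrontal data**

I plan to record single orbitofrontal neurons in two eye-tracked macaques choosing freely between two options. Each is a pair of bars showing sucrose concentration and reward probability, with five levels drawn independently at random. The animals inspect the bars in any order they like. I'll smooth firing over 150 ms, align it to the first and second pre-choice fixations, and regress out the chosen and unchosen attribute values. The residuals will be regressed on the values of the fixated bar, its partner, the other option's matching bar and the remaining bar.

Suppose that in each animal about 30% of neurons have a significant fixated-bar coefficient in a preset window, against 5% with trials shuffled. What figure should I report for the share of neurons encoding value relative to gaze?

The main question is whether a neuron that ignores gaze could still acquire a fixated-bar coefficient. Although the bars are drawn independently, the animals select their own fixations and may favour better bars and the option they will choose. The fixated value can therefore correlate with chosen value, and shuffling trials would not expose this, because it destroys both relationships.

However, the first regression removes linear coding of the chosen and unchosen attributes, including their sums and differences. What could survive is nonlinear coding, such as a response to the best bar, or coding of one screen position combined with a looking habit. To explain an excess of 25 percentage points, these leftovers would have to be strong, widespread and closely tied to fixation in both animals. That is unlikely, since the linear terms absorb much of any monotonic value response and the other three bars are included in the second model. Some neurons may be misclassified, but probably too few to change the finding.

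The opposite risk is that the first regression removes real gaze-related signal. Whatever variance the fixated value shares with the choice variables is credited to choice, so weakly tuned neurons will be missed. This makes the count somewhat conservative, without undermining the effects that remain. The shuffled rate of 5% is also what a properly calibrated test in one preset window should give.

The figure to report is about 30% in each animal, alongside the 5% chance level. Suitable wording is that about 30% of neurons significantly encoded the value of the fixated bar after accounting for chosen and unchosen attribute values. This is the share detected in that window, and the coefficients for the other three bars can be reported separately.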